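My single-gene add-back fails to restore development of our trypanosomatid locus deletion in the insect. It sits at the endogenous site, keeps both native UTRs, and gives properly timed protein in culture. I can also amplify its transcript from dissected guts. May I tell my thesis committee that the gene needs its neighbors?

People usually accept those checks, but a construct can pass both and yield no detectable protein inside the insect. Immunostain gut-derived cells beside wild type and an intact whole-locus add-back, using gut-derived deletion cells for background. Compare cells at the same morphological stage. Claim insufficiency only if the whole locus rescues and your line shows comparable, correctly located protein. Absence at a normally expressing stage implicates the construct. If that stage never develops, absence could be cause or consequence. Without demonstrated protein, tell your committee that sufficiency is unresolved.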